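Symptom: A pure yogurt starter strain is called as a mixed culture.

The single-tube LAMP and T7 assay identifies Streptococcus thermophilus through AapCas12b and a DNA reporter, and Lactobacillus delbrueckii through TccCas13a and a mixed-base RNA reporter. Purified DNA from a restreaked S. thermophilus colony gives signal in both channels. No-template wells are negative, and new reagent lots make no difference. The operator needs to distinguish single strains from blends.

Likely cause: Once activated, AapCas12b can cleave the mixed-base reporter. Negative blanks do not exclude this, as they leave it inactive.

Check: Not every laboratory sees this interference. Run abundant S. thermophilus target alone, with and without Cas13a. A target-dependent RNA signal that survives omitting Cas13a points to Cas12b.

Remedy: If confirmed, detect L. delbrueckii using HheCas13a and a poly(U) reporter, which AapCas12b leaves intact. First screen primers and guides to establish that HheCas13a works in one pot. Limit TccCas13a to an internal control, and repeat the single-target check.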